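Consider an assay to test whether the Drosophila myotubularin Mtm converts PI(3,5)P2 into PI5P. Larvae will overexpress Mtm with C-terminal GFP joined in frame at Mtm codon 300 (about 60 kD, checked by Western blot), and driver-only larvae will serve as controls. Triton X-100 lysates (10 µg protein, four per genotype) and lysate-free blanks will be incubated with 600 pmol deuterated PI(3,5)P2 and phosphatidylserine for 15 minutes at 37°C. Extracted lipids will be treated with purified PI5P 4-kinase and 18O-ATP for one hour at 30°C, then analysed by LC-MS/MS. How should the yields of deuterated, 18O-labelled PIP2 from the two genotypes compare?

Let's start with what makes the signal. Deuterium tells us the lipid came from our substrate, and 18O tells us the kinase phosphorylated it afterwards. Because that kinase prefers PI5P, doubly labelled PIP2 mainly reports removal of the 3-phosphate from PI(3,5)P2. Endogenous lipids lack the deuterium, and any PI5P contaminating the substrate shows up in the blanks. Both lysates also contain native myotubularins, so we expect some signal above blank even if the transgene does nothing.

Now we ask what the transgene adds. We might worry that GFP at the C-terminus interferes with the enzyme, but a tag on the end of a complete myotubularin is usually tolerated. The position of this junction matters much more. Mtm is roughly 600 residues long, and its catalytic CX5R motif, which carries the cysteine that attacks the phosphate, lies at around residue 400. Joining GFP at codon 300 keeps the N-terminal PH-GRAM region and only the start of the phosphatase domain, so the active site is missing.

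We can check that against the blot. Three hundred residues give about 33 kD, and GFP adds 27 kD, making the observed 60 kD. A full-length fusion would run near 95 to 100 kD. The Western therefore confirms expression of a truncated protein. Could the fragment alter native enzyme activity by competing for partners or lipid? It might, but we have no particular reason to expect a large effect in a detergent lysate with added substrate.

So we should expect about equal yields from the two genotypes, both reflecting endogenous phosphatase activity, and that would tell us nothing about whether Mtm can make PI5P. To test that, we need GFP fused after the last codon of full-length Mtm, compared with an equally expressed catalytic cysteine-to-serine mutant, under conditions where product still rises linearly with time and lysate.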